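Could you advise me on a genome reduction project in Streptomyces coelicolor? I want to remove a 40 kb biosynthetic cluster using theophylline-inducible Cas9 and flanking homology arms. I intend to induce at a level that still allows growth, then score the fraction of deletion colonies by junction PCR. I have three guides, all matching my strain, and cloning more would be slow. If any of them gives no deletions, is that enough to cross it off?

Compare induction schedules first. In Myxococcus xanthus with copper-inducible Cas9, a short, very strong pulse gets roughly 1–2% deletions from some guides that fail under mild induction. Support for that is slender and confined to one cluster, and whether it carries over to Streptomyces or theophylline is unknown.

Find the concentration that stops your editing strain's growth. Split one preculture into uninduced, mildly induced and pulsed cultures. For the pulse, try one generation at about five times that concentration, solubility permitting. The ratio is an untried first guess. Plate generously without inducer, count viable cells, and screen about 300 colonies from each culture, confirming deletions by PCR. Repeat the comparison, since a few extra positives can be luck.

Why would a dose too high for growth ever help? Most likely it supplies more Cas9, while its brevity spares the cells prolonged damage.

If too few cells survive, shorten or weaken the pulse. With enough survivors, adopt the pulse if the deletion fraction rises, and cross the guide off if there are still no deletions.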